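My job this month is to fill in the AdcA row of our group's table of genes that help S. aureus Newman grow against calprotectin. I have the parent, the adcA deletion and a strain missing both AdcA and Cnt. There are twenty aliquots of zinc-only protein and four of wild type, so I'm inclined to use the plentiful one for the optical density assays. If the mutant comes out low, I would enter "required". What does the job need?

Calprotectin has two sites that can hold zinc, and one of them also takes manganese or ferrous iron. My plentiful protein lacks that one. So it changes the mix of available metals as well as the zinc capacity, and I can't treat it as a weaker dose of the same thing.

For my very strain, that matters. Newman without AdcA grows worse than its parent with zinc-only protein and has no detectable defect with wild type. Using the convenient tubes would have me entering "required" for something the native protein doesn't demand in the same assay.

First, then, I'll reserve the wild-type aliquots and arrange for more if they won't cover a dose series.

Second, I'll mix 38% tryptic soy broth with 62% buffer made of 20 mM Tris at pH 7.5, 100 mM NaCl, 3 mM CaCl2 and 10 mM β-mercaptoethanol, adding manganese and zinc to 1 µM each.

Third, I'll grow all three strains across wild-type doses, including none and 480 µg/ml. The discrepancy is known at 480 in this medium, and I shouldn't assume the outcome at the other doses.

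Fourth, I'll express each density as a fraction of that strain's growth without protein, then divide mutant by parent. If the single mutant keeps up, I mustn't write "no role". AdcA's contribution shows when Cnt is gone too, which is why the double mutant gets wells.

Fifth, before using the variant as a replacement in any of this, I'd put parent and adcA mutant beside each other with both proteins at one identical, partly inhibitory dose. Unequal normalized mutant-to-parent ratios would tell me the tube I pick changes the conclusion, and here I expect that.

Those twenty aliquots can still help us ask which withheld metal matters. Their results will get a separate column headed with the variant's name, and I'll fill the calprotectin column from wild-type wells alone.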